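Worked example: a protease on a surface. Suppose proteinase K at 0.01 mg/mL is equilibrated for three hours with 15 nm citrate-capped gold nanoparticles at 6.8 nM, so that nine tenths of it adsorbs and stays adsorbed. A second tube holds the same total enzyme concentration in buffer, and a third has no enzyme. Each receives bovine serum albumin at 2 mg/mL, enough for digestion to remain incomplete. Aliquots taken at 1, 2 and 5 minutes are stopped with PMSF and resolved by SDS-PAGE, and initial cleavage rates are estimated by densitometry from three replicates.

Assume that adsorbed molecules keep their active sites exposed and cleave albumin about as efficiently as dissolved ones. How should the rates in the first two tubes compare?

Let's follow an enzyme molecule. At about 29 kDa, our proteinase K is roughly 0.35 µM, so we have about 46 bound molecules per particle, plausibly a monolayer. For three hours it has nothing to digest except its neighbours. Could self-digestion leave the tubes with different amounts of active enzyme? Dilute proteinase K can autolyse, and adsorption might protect it, but this is a very robust protease. We would need a sizeable loss within hours, and in mild buffer we expect only a modest one.

Now albumin arrives at about 30 µM. Our enzyme stays attached, with its active site exposed, as stipulated. Could clustering starve it of substrate? Diffusion gives each particle roughly a hundred thousand albumin encounters per second, far more than its enzymes can process, so supply is not limiting. PMSF should then reach the exposed sites equally well in both tubes.

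We might also suspect that the unbound enzyme does the digesting. But it is only a tenth of the total, so it supplies about a tenth of the solution rate. To account for the full rate it would have to work ten times faster, and nothing here would make it do so. If the bound enzyme were inactive, we would see that tenfold drop.

So we add 0.9 from bound enzyme to 0.1 from free enzyme and get a relative rate of about one. The first two tubes should show approximately equal initial cleavage rates, within densitometry error, while albumin in the third stays intact.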